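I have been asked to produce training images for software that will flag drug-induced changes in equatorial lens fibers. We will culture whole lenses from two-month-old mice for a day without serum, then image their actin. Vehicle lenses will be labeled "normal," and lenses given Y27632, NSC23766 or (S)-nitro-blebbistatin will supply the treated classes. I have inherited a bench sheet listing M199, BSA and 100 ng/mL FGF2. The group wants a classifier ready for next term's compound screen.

The 100 ng/mL on that sheet is a dose for differentiating epithelial explants. Intact lenses need about a hundredth of it. Tips already crowd together and lose protrusions at 5–25 ng/mL, and although I am extrapolating to 100, I could be teaching the software that suppressed fibers are normal. Rac inhibition might then be hard to recognize, since FGF would have removed the protrusions first. Dropping FGF2 would also spoil my labels by producing distorted hexagons and stress fibers.

My plan is as follows.

1. I will make M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. Every 10 mL gets 10 µL of 1 µg/mL FGF2 in PBS with 0.1% BSA, giving 1 ng/mL.
2. I will match solvent across classes, keeping DMSO within 0.2%. My starting doses are 50 µM Y27632, 100 µM NSC23766 and 40 µM (S)-nitro-blebbistatin. At 100, 200 and 50 µM, respectively, fibers look abnormal, so I must locate toxicity in our medium and stay below it.
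3. I will incubate for 24 hours at 37°C in 5% CO₂, then fix in 10% neutral buffered formalin for three hours to overnight. Some lenses will go into fixative straight from dissection.
4. I will stain with phalloidin and Hoechst in PBS with 1% Triton X-100, overnight at room temperature.
5. Before labeling anything, I will align fresh and vehicle images at the fulcrum. I need smooth youngest tips and lamellipodia farther back. Spiky hexagons suggest insufficient FGF2, while squeezed tips and absent lamellipodia suggest excess. Either sends me to a series of 0, 0.5, 1 and 5 ng/mL to find the best match.
6. I will verify actomyosin inhibition by looking for shortened fibers and apically shifted nuclei in optical sections.

Support for these doses is thin, and even 1 ng/mL may reduce lamellipodia. Fresh lenses will therefore remain my reference for each FGF2 batch.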